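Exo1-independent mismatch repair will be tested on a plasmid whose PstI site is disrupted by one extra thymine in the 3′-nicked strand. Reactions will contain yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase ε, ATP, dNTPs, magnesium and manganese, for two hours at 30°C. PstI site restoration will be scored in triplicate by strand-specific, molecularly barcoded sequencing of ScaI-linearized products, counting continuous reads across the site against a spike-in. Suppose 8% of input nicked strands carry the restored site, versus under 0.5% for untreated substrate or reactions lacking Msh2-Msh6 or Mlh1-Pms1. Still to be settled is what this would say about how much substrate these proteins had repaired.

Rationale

The value of the 8% figure depends on whether a nicked strand could read as restored without being repaired in the reaction. The continuous strand already encodes an intact PstI site, but strand-specific counting excludes it. Sequencing deletions and contaminating homoduplex would appear equally in untreated substrate, which limits their combined contribution to under 0.5%. Selective destruction of uncorrected strands could inflate a fraction of surviving reads, whereas barcoded counts against a spike-in are referred to input and escape that bias.

Manganese stimulates Mlh1-Pms1, and repeated incision over two hours could remove the extra thymine while leaving a gap. A gapped strand, however, cannot itself supply a continuous read across the site. The missing sequence must first be copied from the opposite strand. Polymerase ε might do so unaided, by proofreading back from the original nick and resynthesizing, but the two omission controls show that this route contributes little.

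Copying could also occur after the reaction has stopped. An end-repair polymerase used on duplex products would fill gaps made by Mlh1-Pms1, with the same protein dependence as true repair. Nothing stated calls for that step, and ScaI leaves blunt ends, so this risk is avoidable through the order of library preparation. The absence of ligase acts in the other direction. Corrected strands retain nicks, and those broken close to the site may go uncounted, making the estimate conservative.

The result would therefore be read, with good confidence, as correction of about 8% of input, possibly somewhat more, by excision and resynthesis requiring Msh2-Msh6 and Mlh1-Pms1 but not Exo1. Background subtraction would lower it by less than half a percentage point. It describes a two-hour yield of corrected, unligated strands under these metal conditions. The sole precaution is to denature the products before any library polymerase meets them, so that unfinished gaps have no paired template to copy.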